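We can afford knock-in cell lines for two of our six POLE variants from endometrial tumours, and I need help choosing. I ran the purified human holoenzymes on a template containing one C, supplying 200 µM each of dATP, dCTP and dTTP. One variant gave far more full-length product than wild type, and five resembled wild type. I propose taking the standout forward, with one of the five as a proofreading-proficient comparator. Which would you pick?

Choosing now could give you a comparator that cannot proofread. Wild-type Pol ε crosses C, chiefly by adding A, roughly as well as exonuclease-dead enzyme, so those five remain unclassified.

Retest activity-matched proteins at a lone A, G or T, withholding its partner nucleotide. Keep the others at 200 µM and DNA in several-hundredfold excess. Rank by 100 × full-length / (full-length + stalled). Because labs report differing outcomes, first verify that wild-type and exonuclease-dead controls separate. Then choose a comparator that tracks wild type, remembering that bypass does not measure cellular mutation rates.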